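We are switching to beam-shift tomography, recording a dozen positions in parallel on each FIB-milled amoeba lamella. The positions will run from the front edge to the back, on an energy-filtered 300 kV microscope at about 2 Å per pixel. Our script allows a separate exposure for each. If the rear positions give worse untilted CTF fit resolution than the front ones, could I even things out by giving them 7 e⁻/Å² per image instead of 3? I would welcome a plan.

A row of positions from front to back often crosses a thickness gradient, because lamellae tend to be wedge-shaped. In untilted images of such lamellae, thinner areas fit further. More dose, from about 1 up to 9 e⁻/Å², gives a higher confidence score at roughly the same fit resolution, so your rear targets would receive over twice the radiation without catching up.

Treat each position as its own specimen. Fit its motion-corrected image at effective zero tilt, allowing for pretilt, and note score and resolution separately. Align its series by patch tracking, reconstruct it and measure thickness in IMOD. A single thickness for the whole lamella would hide the differences you need. Then plot resolution against thickness for positions at similar dose and defocus.

Expect the thinner positions to fit better overall, with considerable scatter, and concentrate subsequent targets in those parts of each lamella. Give all positions the same dose-symmetric scheme of 3° steps over ±60° from the pretilt, at about 3.2 e⁻/Å² per image.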